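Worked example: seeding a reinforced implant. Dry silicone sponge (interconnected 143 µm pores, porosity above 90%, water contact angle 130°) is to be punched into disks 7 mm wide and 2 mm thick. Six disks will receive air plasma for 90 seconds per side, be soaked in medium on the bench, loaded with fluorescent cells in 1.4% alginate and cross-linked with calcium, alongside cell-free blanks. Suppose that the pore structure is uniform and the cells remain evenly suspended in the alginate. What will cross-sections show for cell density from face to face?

Uniform pores give uniform seeding only if the suspension reaches them all. Could air remain inside? Plasma treats the outer pores most strongly, and any silicone left near 130° resists water entry. Bench soaking also wets the disk from all sides, trapping air without a step to remove it. The disk can therefore look wet while bubbles block the viscous alginate, and calcium then fixes those gaps in place.

Degas the disks under medium until they sink, then draw in the suspension by compression and release. Without that, expect well-populated faces and a patchier, cell-poor middle containing voids, with the severity to be measured in the sections.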